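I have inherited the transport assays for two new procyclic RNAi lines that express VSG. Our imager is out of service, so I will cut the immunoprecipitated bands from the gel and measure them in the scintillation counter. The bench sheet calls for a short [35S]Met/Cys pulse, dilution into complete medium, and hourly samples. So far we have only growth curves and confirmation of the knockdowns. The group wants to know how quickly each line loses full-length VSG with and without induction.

Every count will be divided by the count in my first slice, so I need labeling to be over when I take that sample. Dilution does not guarantee this. Some lines of this type keep incorporating for up to 30 minutes, and a counter cannot tell late-made protein from protein awaiting export. Transport would look too slow, and hourly sampling could hide the reason. I will therefore plan on cycloheximide in the chase unless I can show it is unnecessary.

1. I will pilot induced and uninduced cultures with and without the drug, sampling at 0, 5, 10, 20 and 30 minutes. The evidence comes from only a few related lines, so mine may behave differently.
2. I will immunoprecipitate cells and medium, since surface VSG is cleaved and shed, and add the background-corrected counts from the full-length and released bands. A climbing sum means continued labeling, while a falling one suggests degradation or poor recovery.
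3. If the drug-free sum is flat, I will leave the drug out. If it climbs, I will try 10–100 µg/mL final and use the lowest dose that stops incorporation, treating control and silenced cells alike. Starting the clock at the peak is a poorer fix, because export has already begun by then.
4. For the main runs, I will pulse for about 15 minutes at 10⁸ cells/mL, add nine volumes of warm complete medium already containing any drug required, mix, and chill the zero sample immediately.
5. I will chase three biological replicates for about four hours, checking that released counts grow as full-length counts decline.
6. I will fit the remaining fraction to F(t) = exp(−kt) and report ln(2)/k with a confidence interval. This half-time covers ER exit, surface delivery and cleavage together, and any value beyond four hours is a rough extrapolation.

Halting translation might itself change trafficking, so I will also compare late decay rates with and without the drug, and be wary of comparisons with drug-free half-times.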